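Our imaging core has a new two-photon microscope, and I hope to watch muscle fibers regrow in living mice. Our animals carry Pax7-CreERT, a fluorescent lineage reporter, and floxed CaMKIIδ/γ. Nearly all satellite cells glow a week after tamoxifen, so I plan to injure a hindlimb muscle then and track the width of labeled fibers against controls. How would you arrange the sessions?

Save the microscope for a second round of repair. Fluorescence shows reporter recombination, while previously made CaMKII may stay in quiescent cells for three months or longer and mask a growth defect. Give all groups an initial injury to dilute it through proliferation, then let them heal for eight weeks. In separate animals, verify by western blot against controls that myoblasts from that muscle have lost CaMKII. Then reinjure the same site and image through day 14. Persistence is not firmly established, so also blot fresh satellite cells before any injury.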